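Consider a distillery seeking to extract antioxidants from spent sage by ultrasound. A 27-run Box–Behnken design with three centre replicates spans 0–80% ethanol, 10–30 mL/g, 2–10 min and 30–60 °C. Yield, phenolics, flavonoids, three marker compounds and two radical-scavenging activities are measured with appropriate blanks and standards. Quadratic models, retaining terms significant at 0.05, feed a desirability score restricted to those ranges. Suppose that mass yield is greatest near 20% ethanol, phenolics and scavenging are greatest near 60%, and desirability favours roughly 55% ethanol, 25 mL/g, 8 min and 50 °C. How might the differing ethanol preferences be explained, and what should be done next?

The two preferences most likely reflect different compounds dissolving in different solvents. Water-rich mixtures recover the most material, while about 60% ethanol recovers the most antioxidants. The next step is to run about three independent extractions at 55% ethanol, 25 mL/g, 8 min and 50 °C, compare the responses with their prediction intervals, and then move to pilot scale.

Mass yield counts everything extracted, including sugars, polysaccharides, salts and organic acids, which dissolve well at 20% ethanol but contribute little scavenging. Sage phenolics are generally less polar. Rosmarinic acid and flavonoid glycosides extract well in intermediate mixtures, and diterpenes such as carnosol favour more ethanol still. Water also swells the tissue, helping the solvent reach them. Scavenging peaks alongside phenolics because they supply much of that activity, and the desirability score lands nearby because most of its responses concern antioxidants.

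Could a pruned model from 27 runs have misplaced the optimum? A full four-factor quadratic has 15 coefficients, leaving 12 residual degrees of freedom, and extraction usually varies smoothly over such ranges. The chosen settings lie within those ranges and make chemical sense. Model error might move the best ethanol level by several percentage points, which costs little near a rounded maximum, but it is very unlikely to create a 40-point separation between peaks. The distillery can reasonably accept somewhat less mass in return for a more active extract.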